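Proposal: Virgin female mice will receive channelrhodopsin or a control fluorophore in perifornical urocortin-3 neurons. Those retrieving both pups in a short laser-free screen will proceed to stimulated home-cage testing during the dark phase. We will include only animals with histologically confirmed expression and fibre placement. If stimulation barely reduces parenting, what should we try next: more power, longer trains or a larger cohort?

Review: Missed targeting would ordinarily be the first suspect, but your histological criterion deals with that.

Before escalating, consider that your entry test requires performing the behaviour you hope to block. Qualifying for an experiment can train its subjects, and a trained response may resist interference that an untrained one would not.

Every female passing your screen will have cared for pups without stimulation. On the limited evidence available, that one episode can establish parenting which these neurons no longer override, probably by learning. Susceptible animals would look resistant, and recruiting more through the same screen would repeat the problem.

The next attempt, and preferably the first, should use fresh, unscreened females that have never been given pups. Run three five-minute sessions a day apart, with the laser ON, OFF and ON, and treat controls identically. About fifteen per group is a reasonable start. Retain non-retrievers and treat their latencies as censored. Test whether the groups change differently over sessions, because the loss of parenting should be concentrated in the second stimulated test.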